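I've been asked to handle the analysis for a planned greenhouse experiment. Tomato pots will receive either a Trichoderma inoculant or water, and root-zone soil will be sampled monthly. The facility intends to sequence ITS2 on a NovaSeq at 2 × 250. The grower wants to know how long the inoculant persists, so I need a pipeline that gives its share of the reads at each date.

Normally I'd give DADA2 untruncated reads, but that assumes all fungi survive processing about equally. In mock communities and ant gardens sequenced with fITS7/ITS4 on a MiSeq, Trichoderma doesn't. Its forward reads deteriorate halfway along, and almost none of its pairs get through filtering and merging. Window trimming rescues about four in five. The same loss here would have me telling the grower that a thriving inoculant had died out.

Whether soil libraries on a NovaSeq behave that way is unproven, but trimming is the place to start. I'll put every raw pair through Trimmomatic PE with SLIDINGWINDOW:5:20, take off the primers, and call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Denoising and merging follow.

For a check, I'll rerun the few pots with the worst raw-to-merged retention, and one unremarkable pot, untrimmed. Comparing merged genus counts will reveal what trimming rescues. I'll compare variant lengths too, and try a softer cut first if long ones go missing.

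I'll draw the persistence curves from the trimmed data.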